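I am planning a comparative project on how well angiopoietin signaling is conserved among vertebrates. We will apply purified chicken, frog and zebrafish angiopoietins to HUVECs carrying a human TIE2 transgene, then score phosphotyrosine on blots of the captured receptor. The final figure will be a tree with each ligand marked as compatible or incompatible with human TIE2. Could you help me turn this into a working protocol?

A tree scored straight from the blots could mark a working ligand as incompatible. Mouse Angpt4 invites exactly that error, since its band is relatively faint after an hour on these cells although it activates human TIE2 at their junctions. There is no telling in advance whether bird, frog or fish ligands do the same, so each low scorer needs a second measurement.

First, give confluent monolayers 500 ng/ml of each protein for sixty minutes. Every run needs unstimulated cells and an ANGPT1 control. Mouse Angpt4 would be a useful extra reference.

Second, stain for both total TIE2 and TIE2 phosphorylated at Tyr992, and image by confocal microscopy.

Third, pick cells at random and draw around their junctions, collecting a few hundred per condition across independent repeats. Calculate phosphorylated over total TIE2 for each junction and compare with the unstimulated values. Spend most of your effort here, because this is the comparison that could change a label on your tree.

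Fourth, blot companion dishes with the phospho-Tyr992 antibody used for staining, to see whether a matched blot would be enough. Keep blotting ligands that are positive both ways, and use microscopy for those positive only at junctions.

Fifth, if a ligand fails both tests while ANGPT1 succeeds, put it on HUVEC spheroids in aprotinin-free fibrin at 500 ng/ml for 24 hours. Aprotinin would suppress the response. Allow about two days, and use ordinary HUVECs if you like. Measure lumen size, confirming that ANGPT1 increases it over unstimulated spheroids. Because this readout is indirect, credit an enlargement to TIE2 only if knocking down the receptor suppresses it.

Finally, test any ligand that is still negative on endothelial cells from its own species, since the preparation might simply be inactive. Mark it incompatible under your conditions only if it works there and fails in the human assays.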